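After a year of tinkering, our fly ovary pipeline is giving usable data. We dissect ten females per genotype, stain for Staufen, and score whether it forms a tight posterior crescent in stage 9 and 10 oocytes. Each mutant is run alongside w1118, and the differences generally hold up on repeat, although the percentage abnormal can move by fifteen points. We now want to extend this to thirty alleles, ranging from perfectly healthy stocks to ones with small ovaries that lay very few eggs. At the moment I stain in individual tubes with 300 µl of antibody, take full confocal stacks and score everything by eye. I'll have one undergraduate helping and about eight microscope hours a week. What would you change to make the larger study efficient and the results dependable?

I'd change the controls first, because unhealthy ovaries can mislocalize Staufen nonspecifically.

- Include poorly fed w1118 and unrelated small-ovary mutants. Otherwise, standardize age and yeast for two days.
- Run about six alleles per batch with w1118 and a known positive, comparing within batches across three independent repeats.
- Stain in mesh-bottomed wells or PCR strips, validating 100 µl first.
- Score coded slides on widefield, reserving short confocal stacks for ambiguous cases and figures.
- Score stages 9 and 10 separately, staging by follicle cells and tallying degenerating chambers apart. Aim for 30 to 50 oocytes per repeat, dissecting extra females from weak stocks.

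Have your undergraduate double-score a pilot batch with you, and confirm hits over a deficiency or by rescue.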